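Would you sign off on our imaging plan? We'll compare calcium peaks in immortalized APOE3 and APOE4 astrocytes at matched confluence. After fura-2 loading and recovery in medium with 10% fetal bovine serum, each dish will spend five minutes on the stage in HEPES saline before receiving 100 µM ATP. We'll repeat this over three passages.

Not yet, because you change the cells' conditions just before judging their normal behaviour. Cells react to preparation, and the reaction ends up in the data. Primary vessel cells, for example, often express plasmids poorly, probably because the delivered DNA triggers their immune defences.

Your trigger is the saline, which will inflate the APOE3 response and give you a false negative.

In these lines, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, removing a roughly 2.5-fold difference. Lipoprotein loss is probably responsible. Add 10% serum from one lot to both the stage buffer and the ATP solution, and don't substitute B27, which also hides the difference. Give serum-free dishes their own arm, and test the genotype-by-medium interaction.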